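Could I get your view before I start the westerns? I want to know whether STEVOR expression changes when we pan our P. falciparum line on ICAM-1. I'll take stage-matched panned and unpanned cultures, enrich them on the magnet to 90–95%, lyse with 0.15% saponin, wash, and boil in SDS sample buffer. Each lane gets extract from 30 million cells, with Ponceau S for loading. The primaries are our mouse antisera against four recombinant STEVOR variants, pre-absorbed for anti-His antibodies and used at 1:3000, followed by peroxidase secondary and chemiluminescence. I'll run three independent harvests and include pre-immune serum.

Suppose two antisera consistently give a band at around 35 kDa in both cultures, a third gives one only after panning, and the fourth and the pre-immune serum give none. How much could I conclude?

My first question is whether the bands could come from the red cell. Saponin releases haemoglobin but leaves much of the host membrane in the pellet, including stomatin and glycophorins near this size, and anti-His absorption wouldn't remove antibodies against them. That leaves some doubt over the two shared bands. To explain the panning-specific band, though, a host protein would have to go from undetectable to clear in three harvests with matched cell numbers, enrichment and loading. I find that unlikely, and a lane of uninfected ghosts would check all three sera.

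Then I wonder about RIFINs, which are similar in size and also switch expression. They share STEVOR's architecture but only limited sequence, so the third serum would need to recognise a denatured RIFIN well at 1:3000. That is possible, but STEVOR is much the likelier target. Cross-reaction among STEVORs is more plausible, since they share conserved regions. The differing patterns show that the sera discriminate, though not that each sees just one variant.

So I'd run the blots as planned, with the ghost lane added. Your result would support STEVOR expression in both cultures and a changed repertoire after panning, with a variant recognised by the third serum becoming detectable. The fourth serum's blank means only that nothing was detected, provided it recognises its own immunogen. Naming the gene would take RT-qPCR or mass spectrometry. I couldn't infer surface exposure or ICAM-1 binding, because panning may simply enrich parasites that express this STEVOR alongside an ICAM-1-binding PfEMP1.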